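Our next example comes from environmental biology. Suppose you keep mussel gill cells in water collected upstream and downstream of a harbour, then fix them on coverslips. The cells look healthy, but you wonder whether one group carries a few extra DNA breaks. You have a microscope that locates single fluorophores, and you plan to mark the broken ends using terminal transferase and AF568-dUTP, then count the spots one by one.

Most people would borrow the one-hour apoptosis stain with excess natural dNTPs, and they would miss breaks. Natural nucleotides probably outrun the bulky fluorescent one, leaving some tails completely dark. A shattered genome still glows, but an isolated break simply disappears. So reverse the proportions, using 50 micromolar dye-dUTP and 10 micromolar total dNTPs, and wait about twelve hours at 37 degrees Celsius. We don't know exactly how large the loss is, so adjust time and dNTPs on equally damaged cells until counts stop climbing, while enzyme-free controls stay low.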